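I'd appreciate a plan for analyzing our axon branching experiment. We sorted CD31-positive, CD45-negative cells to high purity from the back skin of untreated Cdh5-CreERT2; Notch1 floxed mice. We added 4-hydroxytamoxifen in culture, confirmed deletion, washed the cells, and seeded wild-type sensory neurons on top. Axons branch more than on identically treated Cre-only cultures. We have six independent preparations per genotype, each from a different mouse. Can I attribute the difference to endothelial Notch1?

Yes, you can. Attribution becomes uncertain when this driver is induced in intact skin, where it also recombines in VE-cadherin-expressing perineurial cells that can influence nerve branching. Those cells lack CD31, so your sort removed them before deletion began, and your neurons are wild type.

Proceed with the ordinary analysis. Trace coded images, average branch points per neuron within each preparation, and compare genotypes with the donor mouse as the replicate. Report the difference and its confidence interval. If it holds, conclude that endothelial Notch1 loss increases sensory axon branching in this coculture.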